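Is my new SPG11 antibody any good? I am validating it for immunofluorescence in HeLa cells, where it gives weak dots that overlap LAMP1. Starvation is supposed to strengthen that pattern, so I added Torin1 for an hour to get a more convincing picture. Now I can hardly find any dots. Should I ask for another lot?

Keep it for now, because a working antibody should behave this way. An hour of Torin1 or rapamycin takes SPG11 off lysosomes, leaving less than in fed cells. Starvation does the reverse. Both silence mTORC1 signalling, but starvation releases mTORC1 from lysosomes, whereas the drugs trap it there. It may then shut SPG11 out, though that explanation remains a hypothesis. Repeat with fed, starved and Torin1-treated coverslips, co-staining mTOR. Expect more SPG11 dots where mTOR disperses and fewer where the drug holds it. Then confirm specificity by SPG11 knockdown.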